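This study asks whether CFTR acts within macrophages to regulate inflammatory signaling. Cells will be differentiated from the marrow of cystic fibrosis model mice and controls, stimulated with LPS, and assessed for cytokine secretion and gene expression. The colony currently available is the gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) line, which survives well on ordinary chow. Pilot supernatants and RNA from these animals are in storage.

The primary comparison will use Cftr-null donors with no rescue transgene and their wild-type littermates. The available colony is unsuitable because its macrophages express human CFTR despite the intestinal promoter, which could conceal an effect at any sample size. If bowel obstruction prevents the use of nulls, we will use LysM-Cre deletion with Cre-matched controls and measure deletion efficiency.

Deficiency will be established in the differentiated cells before outcomes are analyzed. DNase-treated RNA will be assayed for both the disrupted mouse region and human CFTR. Wild-type macrophages and CFTR-expressing human epithelial cells will be the positive controls, and reactions omitting reverse transcriptase will reveal DNA carryover. Protein will be examined with an antibody reactive to both species.

Cytokine differences will then be estimated with confidence intervals, taking the donor as the unit. Pilot samples will be reported separately as lacking mouse Cftr but probably expressing human CFTR. Whether the transgene restores function is unproven, so a normal pilot response will establish neither rescue nor that CFTR is dispensable.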